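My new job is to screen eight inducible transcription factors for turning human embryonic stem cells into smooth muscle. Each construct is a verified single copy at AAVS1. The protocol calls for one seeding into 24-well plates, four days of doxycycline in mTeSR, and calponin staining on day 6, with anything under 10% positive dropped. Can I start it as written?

Most people would ask about integration effects, but one copy at a common locus takes care of that.

What bothers me is a permanent cutoff applied under one arbitrary culture routine. How much a regulator achieves depends on the state of the cells receiving it, so background choices can set a ceiling that gets blamed on the regulator.

My background choices are mTeSR and never lifting the cells. Choices like these matter in endothelial programming, for reasons nobody has established. Sparse replating can take SOX17 from a few percent VE-cadherin-positive to nearly half, and exchanging LaSR basal for plain DMEM/F12 can triple ETV2 conversion. I don't know that smooth muscle factors behave similarly, but if they do, my cutoff would throw away real hits.

So I will test passaging and base medium before dropping anything. All eight will be induced in mTeSR, LaSR basal and plain DMEM/F12, from the same maintenance medium. Half the wells stay put. The rest get Accutase on day 2 and are reseeded on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline, with uninduced controls for both. I will try 18,000 cells/cm² and a density either side, since that figure belongs to SOX17. Any factor that clears 10% in one of these conditions stays on the list for confirmation in a second line.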